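Visceral fat taken from a fed rat six hours after lights-on turns down a fat-processing gene when cultured with angiotensin II. Fat taken at lights-on seems not to respond, probably because a relay protein is scarce then.

Human stem cells can also disappoint because of their past. Those maintained in one medium may convert into vessel progenitors less completely than those from another, for unknown reasons, and extra growth factor does not close the gap. Both outcomes depend on events before the protocol's first step. Consider this query for our imaging facility.

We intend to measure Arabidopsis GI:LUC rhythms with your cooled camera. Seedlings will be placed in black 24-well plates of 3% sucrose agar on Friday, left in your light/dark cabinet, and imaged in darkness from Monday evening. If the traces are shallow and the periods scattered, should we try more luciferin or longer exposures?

Both adjustments concern the measurement, whereas your plants may arrive already altered by their weekend. Like the donor's time of day or the cells' old medium, that interval is easily left out of troubleshooting. If it flattens the rhythm, collecting more light will still leave you underestimating robustness.

In 96-well plates, extra light/dark cycles progressively weaken subsequent rhythms in darkness, with more failed fits and about an hour's delay per cycle. Nobody knows why, and we can only suspect the same in larger wells. Book a pilot with equally old seedlings given zero to three cycles in your plates. Report failed fits, and enter each as 1, the weakest value, in the mean relative amplitude error. If waiting makes matters worse, keep all seedlings on growth plates over the weekend, load them late on Monday, and image from that dusk.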